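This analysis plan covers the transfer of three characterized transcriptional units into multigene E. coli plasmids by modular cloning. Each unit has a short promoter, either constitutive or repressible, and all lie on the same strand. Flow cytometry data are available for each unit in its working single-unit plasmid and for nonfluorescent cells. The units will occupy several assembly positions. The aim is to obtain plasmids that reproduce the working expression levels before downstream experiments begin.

We will not carry expression values over between positions. RNA polymerase contacts the DNA upstream of the -35 box, so changing only the four-base scar can shift a short promoter's output more than tenfold. Sensitivity differs among promoters, and translational insulators do not protect against it.

1. We will predict brightness as 1 + (B - 1)/f, where B is current brightness relative to autofluorescence and f is the fold decrease. We will use f = 10 for unmeasured combinations.
2. We will measure a fluorescent reporter behind every intended junction, with the working plasmid defining the target. Promoters that perform adequately will need no screening, although we will consider insulating all of them if they form a circuit.
3. Where performance is inadequate, we will keep the original junction if the layout permits. Otherwise, we will build a spacer library in that promoter's worst context. Untested designed spacers will not be accepted, because lacking structure and promoter motifs does not make them neutral.
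4. We will insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers that each carry 18 degenerate bases, followed by DpnI digestion and blunt ligation.
5. We will compare the geometric means of about two 96-well plates of clones with the reference. Repressible promoters will be read induced and uninduced, with their regulator present.
6. Clones closest to the target will be retested and sequenced. If none match, we will change the promoter or ribosome binding site.
7. Each spacer and promoter will become one part, and repeated promoters will receive different spacers to limit recombination.
8. We will change the junction or unit order and require expression and induction ratios to remain near target.

Support for this approach covers few promoters, and polymerase can reach beyond 36 bases, so every final plasmid will be measured.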